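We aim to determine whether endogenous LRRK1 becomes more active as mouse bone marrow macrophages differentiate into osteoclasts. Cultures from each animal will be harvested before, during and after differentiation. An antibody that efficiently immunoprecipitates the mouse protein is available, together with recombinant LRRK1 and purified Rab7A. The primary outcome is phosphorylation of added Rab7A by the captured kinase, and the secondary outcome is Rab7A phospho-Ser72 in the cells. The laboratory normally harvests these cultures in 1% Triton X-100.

**Primary outcome.** Cultures for immunoprecipitation will be harvested in 0.3% (w/v) CHAPS, and no wash will contain Triton. The usual buffer can yield a normal quantity of LRRK1 with depressed activity, which could push an endogenous signal into the background and conceal a change during differentiation. Correcting for recovery would not repair this.

Beads will receive 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. A control IgG pull-down will establish background. Specific activity, defined as (phospho-Rab7A / total Rab7A) / LRRK1 signal, will be compared across stages within each animal.

**Pilot.** Support for this choice is slim and comes from overexpressed protein in a human cell line. We will therefore first extract matched mouse cultures with CHAPS, 1% digitonin or Triton and benchmark each preparation against recombinant enzyme.

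**Secondary outcome.** Parallel wells will be lysed in Triton for direct blotting, since the milder detergents recover only around half of the total and phosphorylated Rab7A. Raw intensities will be compared only within one detergent.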